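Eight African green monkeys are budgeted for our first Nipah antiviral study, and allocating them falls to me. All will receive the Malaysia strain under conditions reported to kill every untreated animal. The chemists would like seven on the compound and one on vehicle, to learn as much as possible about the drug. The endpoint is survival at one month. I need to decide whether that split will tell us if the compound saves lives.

Seven against one leans entirely on untreated survival being zero, and I can't assume that. Some of these monkeys live through a confirmed Malaysia strain infection for a month with no treatment. If I take 50% survival as a planning case, an inert compound leaves three or four apparent rescues, and the vehicle animal dies half the time.

First I'll count the untreated animals behind the published claim that faced conditions like ours. It could be just one, and one death is compatible with survival as high as 95%. We have no history of our own to add.

Next I'll size both arms expecting some controls to live. I can start from the suggested minimum of six each, but that figure is untested and needs a power calculation over plausible baselines. At 50%, six per arm would usually miss even a perfect drug.

So reshuffling eight animals won't be enough. I'm going back for a budget based on the calculation, with efficacy defined as better survival than in the concurrent vehicle arm.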